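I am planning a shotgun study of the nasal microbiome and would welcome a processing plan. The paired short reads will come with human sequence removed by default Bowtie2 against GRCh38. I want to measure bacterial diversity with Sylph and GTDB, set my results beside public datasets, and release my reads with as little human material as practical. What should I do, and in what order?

Treat human read removal as part of the diversity measurement. It is tempting to clean as hard as possible and assume the bacteria are unaffected. However, on nasal data with your starting point, strict refiltering reduces the species Sylph finds in each sample by approximately two-thirds.

1. Preserve the delivered files, since you will need both versions.

2. Set up the release filter. Use Bowtie2 `--very-sensitive-local` against T2T-CHM13, supply the mates as unpaired reads, and remove both if either aligns. Budget more than double the default runtime. Reverting to GRCh38 will not rescue richness, and can leave enough human reads to disclose sex.

3. Measure the effect before any diversity analysis. Refilter 5 to 10 of your samples, profile both versions identically, and compare species counts directly. Expect lower Shannon diversity and higher evenness too. A Bray-Curtis comparison or a viral simulation cannot replace this step, because both look reassuring while species disappear.

4. If counts decline, begin by mapping the rejected reads to T2T-CHM13 and to genomes of a few species that dropped out. The filter may be costing you scarce bacteria, or it may be correcting false detections from leftover human sequence; the cause is not settled. Choose the delivered version for diversity only if the reads align better to the bacteria than to human and are scattered across their genomes.

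5. Make filtering identical across everything you compare. This matters most for your conclusions. Find each public dataset's settings and reference, including any use of SRA Human Scrubber, which also alters richness. Where you cannot match the processing, leave that dataset out of richness comparisons.

6. Describe the release accurately. An empty result from repeating your own filter is circular and does not demonstrate anonymity.

Finally, deposit the strict T2T-CHM13 files and publish the filter settings and reference with every species count.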